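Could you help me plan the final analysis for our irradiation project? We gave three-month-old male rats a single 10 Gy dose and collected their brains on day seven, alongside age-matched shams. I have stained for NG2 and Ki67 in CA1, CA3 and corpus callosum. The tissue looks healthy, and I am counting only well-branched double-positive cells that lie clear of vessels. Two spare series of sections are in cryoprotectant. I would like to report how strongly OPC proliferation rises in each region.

A quick tally would probably overstate the rise by crediting OPCs with microglial divisions. Dividing microglia can label for NG2 even in healthy-looking tissue, and most keep their branches. Avoiding vessels removes pericytes but leaves these cells in. In rats like yours, expect about eight times as many dividing microglia as in shams, so you cannot assume that the error cancels between groups.

1. Stain one spare series for Ki67, NG2 and Iba1 together, including the shams. This is the essential change. Do not substitute CD68, which is undetectable in many microglia.
2. Collect confocal stacks at about 0.5 µm steps. Accept a marker only if it surrounds the Ki67+ nucleus being scored, because NG2+ processes often touch neighboring microglia.
3. Assign every Iba1+ cell to microglia or macrophages, however strong its NG2 signal. Call nonvascular NG2+/Iba1− cells presumptive OPCs.
4. Stain the other series for NG2, Iba1 and PDGFRα. Nearly all NG2+/Iba1− cells should be PDGFRα+.
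5. Report dividing OPCs and dividing microglia per cubic millimeter for each region, stating age and time point. Watch CA1 and CA3 especially, since dividing OPCs are roughly tenfold sparser in gray matter at baseline and contamination probably matters more there.
6. For each group and region, calculate c, the fraction of NG2+/Ki67+ cells that are Iba1+. Multiply the pooled fold change by (1 − c_treated)/(1 − c_sham) to correct it.

The share of dividing microglia that label for NG2 is not well established, so c has to come from your own sections. If restaining fails, describe your counts as "proliferating NG2+ cells, which may include OPCs and microglia."

A real OPC response is likely to remain after correction. It will indicate more cycling precursors, without establishing that their population grew or that they made oligodendrocytes.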